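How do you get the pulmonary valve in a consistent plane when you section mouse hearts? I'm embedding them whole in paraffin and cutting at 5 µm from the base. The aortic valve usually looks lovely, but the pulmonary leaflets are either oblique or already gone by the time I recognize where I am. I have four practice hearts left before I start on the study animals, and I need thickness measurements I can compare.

Orient the block on the pulmonary trunk. The two valves lie in different planes, and the pulmonary sits higher and more ventrally, so a good aortic plane cuts it early and obliquely.

After fixation, remove the thymus and fat under a dissecting scope and follow the right ventricular outflow into the trunk. Cut perpendicular to the trunk about 1 mm above its root, make a parallel cut through the ventricles, and embed the trunk face down. A dot of tissue ink helps you find it in wax.

Keep every ribbon from the first appearance of tissue, checking an unstained section every 25 to 50 µm. The round lumen widens into sinuses as you reach the valve. All three leaflets should appear at about the same level, so adjust the chuck if one sinus leads.

Use two hearts to establish the angle and depth and the other two to confirm them. If that stays unreliable, cut longitudinally through the outflow tract, which shows the leaflets from hinge to tip, and use that plane throughout.

Measure blind at three levels a fixed distance from the leaflet attachments, avoiding commissures and thickened tips, and reject oblique sections because they inflate thickness.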